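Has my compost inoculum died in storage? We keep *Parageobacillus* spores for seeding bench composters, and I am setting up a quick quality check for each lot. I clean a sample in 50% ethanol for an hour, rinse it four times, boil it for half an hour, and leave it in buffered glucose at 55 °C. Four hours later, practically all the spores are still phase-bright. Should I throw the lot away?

Keep it for now, because your sample preparation could produce that result from healthy spores. Either ethanol or boiling will activate them, but boiling after ethanol can shut down almost all germination in sugar, however well you rinse.

First, plate some on rich agar. Spores that ignore buffered glucose may still form colonies.

Next, check whether the lot itself was purified with ethanol. If so, test it without boiling. Otherwise, pick one activation: an hour in 50% ethanol at 25 °C followed by four water washes, or water washing followed by 30 minutes at 100 °C and cooling on ice. Skipping both leaves the spores unresponsive.

This behavior is documented for only a few strains, so confirm it before fixing your routine. Split three independent water-washed lots into no treatment, ethanol, heat, and ethanol followed by heat. Hold each at 55 °C with and without 100 mM glucose, and tally grey and dark spores among 100–150 at zero and four hours. Build your quality check around whichever single treatment responds well.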